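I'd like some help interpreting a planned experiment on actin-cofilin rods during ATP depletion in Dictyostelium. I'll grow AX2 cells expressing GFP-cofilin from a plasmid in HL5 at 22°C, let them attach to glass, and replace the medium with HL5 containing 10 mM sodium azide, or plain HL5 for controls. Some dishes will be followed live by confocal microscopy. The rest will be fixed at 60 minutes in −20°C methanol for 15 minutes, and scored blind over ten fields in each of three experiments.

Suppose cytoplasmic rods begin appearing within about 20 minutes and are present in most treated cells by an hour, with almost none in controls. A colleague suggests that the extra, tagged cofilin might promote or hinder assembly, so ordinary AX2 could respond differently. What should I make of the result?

Azide blocks respiration, and falling ATP favours ADP-actin, which cofilin binds preferentially and can bundle into rods. Assembly depends on cofilin concentration, so the extra protein or its tag could shift how soon rods appear and how many form.

To overturn your interpretation, though, the construct would have to create the response. Your controls carry the same plasmid and have almost no rods, so expression alone is insufficient. If the tag hinders assembly, you are underestimating the effect. Extra cofilin could sensitise the cells, but a wholly artificial response is unlikely, since native actin and cofilin are abundant, Dictyostelium can build rods from its own proteins, and ATP depletion is a well-established rod trigger in other cells. Seeing rods form live also excludes methanol fixation as their source.

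I would conclude that azide induces cytoplasmic cofilin rods, as expected from ATP depletion, and that ordinary AX2 probably responds similarly. Report the 20-minute onset and the proportion at an hour as measurements of your GFP-cofilin strain.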